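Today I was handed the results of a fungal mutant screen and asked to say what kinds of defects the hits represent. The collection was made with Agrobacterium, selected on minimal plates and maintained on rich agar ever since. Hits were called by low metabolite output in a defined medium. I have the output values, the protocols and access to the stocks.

My instinct is to cross off auxotrophs, but nothing shows that these strains ever grew alone on minimal medium. Bacteria and untransformed hyphae might have fed them. Even rare survivors would nearly all score low, so they would pile up among my hits. I need bacteria-free, single-spore isolates first. Then I will compare equal, washed inocula with the parent on rich, selection and screening media. Anything needing rich medium gets nutrient pools, then single nutrients, to see whether growth and output return together. Until then, auxotrophy stays on my list.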